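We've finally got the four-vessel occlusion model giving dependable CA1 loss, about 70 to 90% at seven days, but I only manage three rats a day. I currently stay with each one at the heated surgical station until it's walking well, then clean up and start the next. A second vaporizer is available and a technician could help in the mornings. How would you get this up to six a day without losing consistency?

I'd move recovery to a separate, temperature-controlled station run by the technician, and keep all the surgery yourself. Your present wait also keeps each rat warm during early reperfusion, which may be part of why the model is dependable. Cooling by a couple of degrees then can spare CA1, while overheating worsens injury.

First, log temperature and time to walking in your next few rats, and use that as the baseline. Continue for a few hours in the home cage, because rats can cool after isoflurane even once they're walking. If yours do, longer warming may increase CA1 loss, so settle on one routine before starting a study.

Set up an incubator at about 30 to 32°C with individual compartments, or a feedback pad per rat, aiming for a core temperature of 37 to 37.5°C. Transfer each after reperfusion and closure, once breathing is steady. Have the technician watch continuously for seizures and breathing trouble, and record temperature every 15 minutes until it is stable and the rat walks well. Then leave each cage half on a 37°C mat for about six hours, and recheck after removing heat.

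Use the second vaporizer, with its own scavenging, for induction and clipping, but only when you're nearly ready, so anesthetic exposure doesn't lengthen. Spare sterile instrument packs will cut turnaround further. If you cauterize the vertebrals the day before, do that in the afternoons and keep the staffed mornings for occlusions.

Keep occlusion time and inclusion criteria fixed, and balance groups across running order. Try four a day, and go to six once seven-day histology still shows 70 to 90% loss. If damage shifts, check the recovery temperatures first.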